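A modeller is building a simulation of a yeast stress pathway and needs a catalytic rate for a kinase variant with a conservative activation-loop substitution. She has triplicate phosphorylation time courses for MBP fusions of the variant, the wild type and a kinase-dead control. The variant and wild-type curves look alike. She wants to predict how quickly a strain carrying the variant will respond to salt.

At equal molarity in the linear range, write each rate as background plus intrinsic activity times a tag factor. Then R = (variant − dead) / (wild type − dead) equals the intrinsic activity ratio multiplied by the ratio of tag factors.

Those factors cancel only if the tag affects both proteins equally. Yet a variant can work with MBP and fail with GST while wild type tolerates both. Replication and new detectors leave these factors unchanged.

Therefore, measure R with both tags and ideally after tag removal. If formats disagree beyond preparation variability, simulate each value and label the prediction construct-dependent.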